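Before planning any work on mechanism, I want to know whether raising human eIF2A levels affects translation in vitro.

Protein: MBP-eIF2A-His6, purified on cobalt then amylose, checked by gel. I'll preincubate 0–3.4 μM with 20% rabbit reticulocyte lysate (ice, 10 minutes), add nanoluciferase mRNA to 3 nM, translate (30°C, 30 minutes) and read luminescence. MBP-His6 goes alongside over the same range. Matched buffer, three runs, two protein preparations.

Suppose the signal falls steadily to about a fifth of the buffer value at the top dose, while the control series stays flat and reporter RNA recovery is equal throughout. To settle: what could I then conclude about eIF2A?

I'll start with what reaches the tube. Cobalt selects for the C-terminal His6 and amylose for the N-terminal MBP, so most truncated products get left behind. A contaminant too faint for the gel could still follow eIF2A through both preparations, with a nuclease the obvious candidate. But explaining an 80% loss of signal would mean damaging most of the reporter, and its recovery is unchanged. A short qPCR amplicon could miss some cuts, if that is the assay, but I have nothing pointing towards degradation.

Next the protein sits in lysate, on ice and then at 30°C, still carrying roughly 42 kDa of MBP. Could that make it an inhibitor? The flat MBP-His6 series shows that the tags and added protein alone do nothing, although it cannot test the effect of altering eIF2A's ends. To overturn the result, the fusion would have to create nearly all the inhibition, perhaps by trapping eIF2A on a partner or driving aggregation. MBP generally improves solubility, and terminal tags more often preserve or weaken an activity than create a strong new one. I would expect a shift in potency at most, and cleaving off MBP can be an early confirmation in the follow-up work.

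Finally, the surviving mRNA is translated, and nanoluciferase folds and produces light. There is no product isolation step in which to lose it. eIF2A could conceivably inhibit the enzyme, but I see no reason for it to suppress this small, robust, ATP-independent luciferase fivefold. Less enzyme being made is much likelier.

I would conclude that added recombinant eIF2A inhibits translation of this reporter in reticulocyte lysate dose-dependently, by about 80% at 3.4 μM, and that buffer, tags alone and RNA loss don't explain it. That justifies work on mechanism, while leaving open which step is affected and what eIF2A does at normal cellular levels.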